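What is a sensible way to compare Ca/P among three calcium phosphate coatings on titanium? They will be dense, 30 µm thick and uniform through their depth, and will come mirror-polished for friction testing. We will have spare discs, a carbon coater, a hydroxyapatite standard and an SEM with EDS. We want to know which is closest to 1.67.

People often distrust EDS ratios for lack of calibration, but you have a matching standard. The other question with any coating is whether the sampled volume is flat and homogeneous, as the calculation assumes. Buried layers can enter the signal, and relief may weaken one element's X-rays more than another's. Rough anodized coatings can read up to about 0.5 higher face-on than in section, possibly for such reasons, and be misranked.

Those effects need relief or a change of composition with depth, and your polished, uniform coatings have neither. A 12 kV beam reaches only about 1–1.5 µm into their 30 µm, so cutting would just expose another flat face of the same material.

Measure them face-on. Carbon coat the spares and the standard together, collect spectra from several fields per disc under identical conditions, and compare the mean atomic Ca/P and its spread.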